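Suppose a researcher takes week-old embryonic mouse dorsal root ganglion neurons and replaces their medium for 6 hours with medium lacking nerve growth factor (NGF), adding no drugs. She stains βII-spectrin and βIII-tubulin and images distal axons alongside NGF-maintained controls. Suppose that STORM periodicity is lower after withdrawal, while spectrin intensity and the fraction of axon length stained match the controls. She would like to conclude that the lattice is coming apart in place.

**Question 1. When would a periodicity score give an incomplete picture in these neurons, and is this such a case?**

It is incomplete when parts of the axon lose spectrin staining. That happens with 10 µM jasplakinolide, which preserves periodicity through 12 hours of withdrawal but leaves occasional tubulin-positive stretches bare. Scoring only stained regions then overlooks the gaps, and including empty regions makes missing signal resemble disorder. Her cultures receive no stabilizer, and their coverage and intensity match the controls. Her lower score therefore reflects a change in how spectrin is arranged.

**Question 2. How should she obtain the comparison?**

She can follow the usual procedure. Using the tubulin channel, she selects unbundled distal axons under 700 nm in diameter, from about 3 mm beyond the clustered cell bodies to 40 µm before the tip. She bins the STORM localizations along each axon at 10 nm and autocorrelates 1,900 nm segments. She averages the curves for each axon, then subtracts the trough near 95 nm from the peak near 190 nm. She treats the controls identically and states how any empty segments were handled.

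Her coverage figure needs no further work. It comes from binarizing both widefield channels, thinning the tubulin mask to centerlines, registering that to the spectrin image, and dividing spectrin-positive length by total length.

**Question 3. Is her interpretation justified?**

Yes. The protein is still present along the axons, but its regular spacing has weakened, which is what disassembly in place means. Withdrawal alone has this effect in these cultures through the first 12 hours. Prolonged deprivation brings αII-spectrin cleavage and axon fragmentation, but her 6-hour time point is well within the period when periodicity is a reasonable readout by itself. She should report disassembly of the lattice, citing the unchanged intensity and coverage in support.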